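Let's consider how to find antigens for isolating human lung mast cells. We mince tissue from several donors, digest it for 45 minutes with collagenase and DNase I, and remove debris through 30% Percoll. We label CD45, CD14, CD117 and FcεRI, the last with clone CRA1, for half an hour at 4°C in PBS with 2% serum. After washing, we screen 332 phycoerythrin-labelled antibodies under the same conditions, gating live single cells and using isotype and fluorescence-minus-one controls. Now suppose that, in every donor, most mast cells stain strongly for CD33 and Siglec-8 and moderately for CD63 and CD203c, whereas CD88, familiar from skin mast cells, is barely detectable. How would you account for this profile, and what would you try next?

The phycoerythrin signal reflects antibody bound to intact cells, plus autofluorescence and nonspecific binding. If these antigens were absent, their wells would resemble your isotype and fluorescence-minus-one controls. Strong CD33 and Siglec-8 are well beyond that and fit mature mast cells.

CD63 and CD203c both rise on activation, so could CRA1 have induced them by cross-linking FcεRI? It can cross-link the receptor, but substantial granule fusion requires warmth, and both staining steps are at 4°C. It is very unlikely to have shifted most of the population. Mincing and digestion could contribute somewhat, but tissue mast cells can display both proteins without deliberate stimulation, so moderate staining needs no special explanation.

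Could digestion have hidden CD88? Proteases in the collagenase, or internalisation after C5a exposure, would have to remove nearly all of it in every donor. That is possible, but the simpler explanation is the established difference between tissues: skin mast cells are mostly the tryptase- and chymase-positive type that expresses CD88, while the tryptase-only type that dominates lung has little. CD88 staining on the CD14-positive cells in the same well provides a convenient check that the antibody works and the epitope survives.

I would read this as a real lung mast cell profile and take Siglec-8 and CD33 forward as isolation candidates. Siglec-8 is the more selective, although eosinophils also carry it, while CD33 is shared widely with monocytes and macrophages. Sort live CD45-positive, CD14-low, CD117-high, Siglec-8-positive cells in the cold, and compare yield and purity with your CD117 and FcεRI gate using tryptase or toluidine blue staining. CD63 and CD203c are less suitable because they vary with activation, and CD88 would miss most cells. If the cells will be warmed for functional work, omit CRA1 and check that binding the inhibitory Siglec-8 has not dampened their responses.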